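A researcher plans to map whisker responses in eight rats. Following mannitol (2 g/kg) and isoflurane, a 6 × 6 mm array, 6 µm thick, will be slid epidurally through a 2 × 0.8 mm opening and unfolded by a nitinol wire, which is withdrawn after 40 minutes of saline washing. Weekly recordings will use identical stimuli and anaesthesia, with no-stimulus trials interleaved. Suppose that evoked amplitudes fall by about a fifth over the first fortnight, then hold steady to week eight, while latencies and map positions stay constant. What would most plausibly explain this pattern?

The most plausible explanation is ordinary healing around the implant, with mild dural thickening and a thin fibrous layer forming beneath the array while the cortical response stays essentially unchanged.

Such tissue develops over roughly one to two weeks and then stabilizes. It moves the contacts slightly farther from the cortical sources and alters the conducting path, reducing recorded voltage without changing when or where activity occurs. Constant latencies and map positions argue against substantial injury or array migration, and progressive electrode failure would be unlikely to stop at a plateau.

Could recovery from mannitol make the first recording misleading? Its effect on brain volume lasts hours, far too short for a fortnight's decline. A shrunken brain would also lie farther from the array, so re-expansion should, if anything, increase the signal. The wire is gone after surgery, and identical stimuli and anaesthesia make a systematic change in recording conditions unlikely.

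The pattern therefore indicates an interface that settles by about week two and then records stably at roughly 80% of its initial amplitude.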